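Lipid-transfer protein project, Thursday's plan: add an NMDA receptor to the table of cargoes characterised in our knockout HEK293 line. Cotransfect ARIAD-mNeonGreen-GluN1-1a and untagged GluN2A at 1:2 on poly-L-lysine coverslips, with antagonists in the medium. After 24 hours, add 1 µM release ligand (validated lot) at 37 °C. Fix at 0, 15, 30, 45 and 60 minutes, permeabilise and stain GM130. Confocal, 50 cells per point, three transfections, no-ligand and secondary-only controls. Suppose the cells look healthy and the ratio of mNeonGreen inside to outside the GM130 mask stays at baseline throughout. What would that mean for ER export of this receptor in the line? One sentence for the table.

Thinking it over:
A flat ratio would tempt me to write that export is blocked, so I should work out what else could produce it. Failed ligand is unlikely with a validated lot, and receptor toxicity is covered by the antagonists and healthy morphology. I doubt a Golgi wave could slip entirely between fifteen-minute samples, since membrane cargo generally lingers there long enough to catch. Fifty cells per point across three transfections should also reveal any substantial accumulation.

But would this receptor accumulate substantially within an hour even in normal cells? That schedule suits simple reporters that are ready to leave as soon as the ligand dissolves their aggregates. GluN1-1a has its own ER retention signals and must assemble with GluN2A before it can go. Some of that assembly may have to wait until disaggregation, and the 1:2 plasmid ratio doesn't tell me how much untagged partner is available. Meanwhile, every unassembled GluN1 subunit fluoresces in the ER and feeds my denominator. A slow trickle of tetramers could therefore leave the ratio nearly unchanged with the export machinery working perfectly.

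Nothing planned for Thursday distinguishes that from an effect of losing the lipid-transfer protein. The no-ligand control defines baseline, and the secondary-only control checks staining, but neither shows that this construct can give a rise. Other cargoes in the table can't supply that evidence because their assembly requirements differ. The receptor may well reach the Golgi within an hour in parental cells, but I need to see it happen. I'm very sure a flat knockout trace alone would not establish a defect.

I'll run parental HEK293 cells alongside, using the same transfection mixes, and add a three-hour point for both lines. A parental rise against a flat knockout would support impaired ER-to-Golgi delivery. Without that contrast, the entry will read: “No Golgi enrichment of GluN1-1a coexpressed with GluN2A was detected within 60 minutes of ligand addition; whether the knockout affects its ER export is undetermined.”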